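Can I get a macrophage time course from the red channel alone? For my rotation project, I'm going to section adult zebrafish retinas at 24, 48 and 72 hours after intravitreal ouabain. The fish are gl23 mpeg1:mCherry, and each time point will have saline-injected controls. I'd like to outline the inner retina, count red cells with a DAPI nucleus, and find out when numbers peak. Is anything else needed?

Yes, you need an L-plastin antibody. At just those times, your line leaves some irregular, vacuolated, macrophage-like cells unlabelled. Your saline eyes won't warn you, because there all the L-plastin⁺ cells are red. You would undercount only the ouabain eyes, and since the gap has been seen but not quantified, you can't apply a correction or assume it is constant over time. Late expression, downregulation, faint signal and other leukocyte types are all possible explanations.

Block 5 µm sections in 20% goat serum for 30 minutes. Use rabbit anti-zebrafish L-plastin at 1:10,000 overnight, a secondary at 1:200 for an hour, and DAPI. Then count each nucleus wrapped in L-plastin, ignoring whether it's red. Three or four non-adjacent sections per fish is a reasonable start. Ouabain changes retinal thickness, so give cells per 100 µm along the base of the outer nuclear layer as well as per 1000 µm².

The antibody picks up other leukocytes too. Find your peak from the L-plastin counts, and label the axis "leukocytes" unless morphology or mfap4 justifies "macrophages".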